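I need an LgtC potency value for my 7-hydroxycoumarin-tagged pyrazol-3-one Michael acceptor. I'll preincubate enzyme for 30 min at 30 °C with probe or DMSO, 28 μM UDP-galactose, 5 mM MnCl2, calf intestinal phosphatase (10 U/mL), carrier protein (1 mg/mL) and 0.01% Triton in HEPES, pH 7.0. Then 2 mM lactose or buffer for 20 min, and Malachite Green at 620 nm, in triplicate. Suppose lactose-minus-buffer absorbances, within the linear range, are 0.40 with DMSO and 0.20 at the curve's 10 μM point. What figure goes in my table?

The lactose-dependent signal falls from 0.40 to 0.20, which is 50% remaining activity, so I need to decide whether that halving belongs to LgtC.

Could the probe be inhibiting the phosphatase instead? At 10 U/mL, its nominal capacity is about 10 mM phosphate per minute. Even complete turnover of 28 μM donor in 20 minutes would supply only 1.4 μM UDP per minute. Allowing roughly a hundredfold penalty for pH 7, lower temperature and dilute substrate, I still have a large excess. The probe would have to abolish nearly all phosphatase activity to halve the signal, and I see no reason to expect that at 10 μM from a Michael acceptor that mainly targets free thiols.

Could it distort the colour? Hydroxycoumarin absorbs in the near ultraviolet and violet, far from 620 nm, and its fluorescence is irrelevant to this reading. Any constant absorbance from the probe cancels against its matched buffer well, as does phosphate released during preincubation. It would have to halve the colour yield of phosphate itself, which is implausible at this concentration. A UDP standard with and without probe would confirm both points, but I would not hold up the number for it.

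What does affect the label is that a Michael acceptor can react covalently, so its apparent potency may depend on exposure time and on protection by UDP-galactose. That makes the value specific to these conditions, and it should not be converted to a Ki. Describing the inactivation kinetics would take a time course for kinact/KI.

I would enter an apparent IC50 of about 10 μM, using the full curve's fitted value and confidence interval for the final digits. The footnote should state a 30-minute preincubation at 30 °C with 28 μM UDP-galactose, followed by a 20-minute reaction with 2 mM lactose.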